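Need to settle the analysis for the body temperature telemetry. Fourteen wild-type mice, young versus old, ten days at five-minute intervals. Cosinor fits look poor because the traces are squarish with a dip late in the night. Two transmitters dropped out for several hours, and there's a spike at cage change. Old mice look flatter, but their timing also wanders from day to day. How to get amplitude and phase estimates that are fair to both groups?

I'd drop the cosinor as the main analysis and estimate amplitude and phase one day at a time. Averaging across days flattens a rhythm whose timing wanders, so it would penalize the old mice even if each cycle were full sized.

1. Clean the traces blind to age. Remove impossible values and mask the cage change for the same window in every mouse, usually two to four hours. Interpolate only gaps under about 30 minutes, and drop cycles missing more than three hours or a transition. Both dropout mice can stay in.

2. Take amplitude as the 95th minus the 5th percentile of each cycle, after a 30-minute running median. This assumes nothing about shape or timing. Report both levels too, since a lower plateau and a higher trough mean different things.

3. Take phase from the evening rise, when the trace, smoothed over an hour, crosses halfway between that day's levels and stays above for at least an hour. A relative threshold treats flatter mice fairly, and the late dip, which is normal in mice, won't move it. Restrict the search to about four hours either side of expected onset, and check the picks on actograms.

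4. Reduce each mouse to its median amplitude, circular mean onset and circular standard deviation of onset. If they were free-running, use the scatter around a regression through the onsets instead.

5. Compare groups with Welch's tests and confidence intervals, with the mouse as the unit. Ordinary statistics are fine for phase if onsets cluster within a few hours.

To see how much flattening comes from wandering, plot mean profiles aligned first by clock time and then by daily onset. A difference that survives alignment supports a real loss of amplitude.

Flatter traces also give noisier onsets, so shrink the young profiles to the old amplitude, add the old residuals and see how much jitter appears. If onsets prove unreliable, get daily phase by cross-correlating each cycle with that mouse's own average waveform.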